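Why might blocking an active enzyme leave its apparent product untouched? On blood-vessel cells grown in serum, the surface protein annexin A2 is clipped by plasmin and by a second protease. Their fragments are almost equal in size, so inhibiting plasmin leaves much the same band on a blot. Preserving the protein takes both inhibitors.

In general, a measurement of the end result undervalues any cause that has a substitute. Consider a case from cell biology.

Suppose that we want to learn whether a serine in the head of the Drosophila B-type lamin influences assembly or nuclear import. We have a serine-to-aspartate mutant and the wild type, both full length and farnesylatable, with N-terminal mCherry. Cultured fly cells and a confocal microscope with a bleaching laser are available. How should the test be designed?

A bright, stable nuclear rim corresponds to the band. Polymerization is one way of producing it, and membrane attachment through the farnesyl group is another. The mutation may impair the first while the second keeps the protein in place, so the serine would seem irrelevant.

This concealment can extend to photobleaching recovery, and normal mobility therefore does not independently confirm a normal rim. The evidence is narrow, but the remedy is simple. As with the proteases, disable each route alone and both together.

Prepare wild type and mutant with the C-terminal CaaX motif intact, and again with its cysteine replaced by serine. At similar expression, score about 200 cells per construct at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately. Since anchor loss itself weakens rim targeting, judge the anchorless mutant against anchorless wild type. A difference confined to that pair suggests a defect that farnesylation conceals.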